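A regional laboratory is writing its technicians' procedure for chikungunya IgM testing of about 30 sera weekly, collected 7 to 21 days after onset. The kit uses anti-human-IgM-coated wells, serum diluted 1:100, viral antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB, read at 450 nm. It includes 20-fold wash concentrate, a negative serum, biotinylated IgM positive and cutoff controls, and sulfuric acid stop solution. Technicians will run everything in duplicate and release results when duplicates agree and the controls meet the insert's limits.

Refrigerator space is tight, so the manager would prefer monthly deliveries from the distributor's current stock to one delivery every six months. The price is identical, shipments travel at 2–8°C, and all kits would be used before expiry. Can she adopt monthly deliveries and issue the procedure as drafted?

Monthly deliveries cost no more, travel refrigerated and leave no expiry problem. They do mean twelve shipments a year instead of two, and drawing on current stock may bring more lot changes. That is acceptable provided the procedure can recognize a kit that has lost sensitivity, so the decision depends on what its checks actually test.

The specimens raise little concern. IgM is usually detectable at 7 to 21 days. Biotin from supplements can disturb streptavidin assays, but here serum is diluted 1:100 and washed away before the conjugate is added. Badly diluted wash concentrate, failing peroxidase or deteriorated TMB should show up as high background or low control readings, and duplicates catch isolated pipetting errors.

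The biotin on the positive and cutoff controls has a larger consequence. Biotinylated IgM can be captured by the anti-IgM coating and bind streptavidin-peroxidase directly. As described, these controls can therefore develop color without either viral antigen or detection antibody, whereas a patient's positive result needs both. If either reagent were weak, damaged in transit or omitted, the positive and cutoff controls could still pass, the negative serum would remain negative, and patient duplicates could agree on a false negative. Every release criterion in the draft would be met.

Nothing indicates that any kit is actually defective. More shipments and lots simply give more opportunities for a fault that these controls would miss. Six-month deliveries would not close the gap, since reagents can also deteriorate in storage or be prepared incorrectly on the day. For the same reason, testing only on arrival would be insufficient. What is needed is a control whose signal depends on the complete antigen and antibody sequence, and which is weak enough to reveal a partial loss.

The manager can adopt monthly deliveries, but should amend the procedure before issuing it. Every run should include a known, weakly positive chikungunya IgM serum, stored frozen in single-use aliquots, which must fall within established limits before results are released. Each new shipment or lot should also pass with that serum before entering service. Confidence in this recommendation is high, because the gap follows from the stated design of the controls.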